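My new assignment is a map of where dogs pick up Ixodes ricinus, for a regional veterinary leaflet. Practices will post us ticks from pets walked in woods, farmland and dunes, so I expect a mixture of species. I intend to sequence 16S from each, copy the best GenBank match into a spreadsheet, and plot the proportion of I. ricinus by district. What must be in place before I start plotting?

Every proportion depends on those names. I. acuminatus 16S perfectly matches JN248424.2, a probably faulty mitogenome labelled I. ricinus, so it could inflate my counts at any identity threshold.

I need 16S references for every plausible species, then a bootstrapped maximum-likelihood tree of just the amplicon, containing my reads, their hits and several independently identified records per species. Both read and hit must group with the species named.

I'll map the ticks that pass, and store the others as provisional until morphology and COI back a name.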